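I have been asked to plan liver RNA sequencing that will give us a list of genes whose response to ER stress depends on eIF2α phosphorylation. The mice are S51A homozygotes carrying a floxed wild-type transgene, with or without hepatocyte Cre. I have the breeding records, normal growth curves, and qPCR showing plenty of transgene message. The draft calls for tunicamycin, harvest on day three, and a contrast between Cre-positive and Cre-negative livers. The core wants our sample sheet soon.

The gene list will only be as good as its reference group, and ours may be a partial loss-of-function mutant. These Cre-negative mice still make S51A protein from both endogenous alleles, and it competes with whatever the transgene supplies. Abundant message can yield little protein. Enough for normal growth may be lethally inadequate under acute stress. If both groups respond poorly, real targets will drop off my list.

So I need to do the following before booking the run.

First, and most important, I will breed heterozygous and homozygous transgene carriers, each with and without Cre. Cre-negative heterozygous littermates become the reference, because they have an endogenous wild-type allele. Rescued homozygotes stay a separate group.

Second, I will measure total liver eIF2α protein relative to mice without the transgene. For a fold change R, the wild-type share in homozygotes is roughly (R − 1)/R. If R were 1.5, that would be a third, below a heterozygote's nominal half. This assumes mutant protein abundance is unchanged, so I will also compare stress-induced phosphorylation and CHOP induction.

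Third, I will pilot our dose in all four genotypes over the whole planned period, with frequent checks and humane endpoints, following serum ALT and AST, TUNEL, and cleaved caspase-3. A short pilot could miss injury that is merely delayed.

Fourth, I will harvest before the most sensitive group declines, starting at 24 hours or earlier. By day three I might have no homozygotes left. A late harvest would require piloting a lower dose.

Finally, I will accept rescued homozygotes as controls only if their signaling, injury, and survival match those of heterozygotes.

The evidence for this failure is narrow, a protein shortfall is only its likely cause, and no protective threshold is known. Our transgene may rescue fully, which the pilot will tell me.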